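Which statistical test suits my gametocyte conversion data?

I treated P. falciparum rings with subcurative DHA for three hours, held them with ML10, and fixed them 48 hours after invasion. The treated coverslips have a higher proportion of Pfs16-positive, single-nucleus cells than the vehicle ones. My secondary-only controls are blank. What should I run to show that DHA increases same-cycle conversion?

Most people would start with a t-test on those proportions, but significance would establish only increased marker positivity. DHA-pulsed rings can gain Pfs16 without developing sexually, and stalled asexuals can have one nucleus too. This is thinly documented, so test your own line.

Repeat the pulse on day 0, adding N-acetylglucosamine after washout. Count unmistakable D-shaped or elongated gametocytes on day-4 Giemsa smears. For each arm, percentage conversion is 100 × day-4 gametocytaemia / pre-rupture day-1 parasitaemia. Unless this or an independent reporter, such as gexp02, also rises, call the induction unconfirmed.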